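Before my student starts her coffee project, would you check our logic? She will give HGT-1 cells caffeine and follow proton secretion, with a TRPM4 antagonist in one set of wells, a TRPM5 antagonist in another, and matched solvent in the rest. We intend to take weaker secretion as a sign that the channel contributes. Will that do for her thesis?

Yes. I would hesitate if she were tracking sodium with SBFI, since in these cells the TRPM5 blocker TPPO at 500 μM produces a signal of its own and can make a contributing channel look irrelevant. Her endpoint is proton secretion, however, and there blocking either channel weakens caffeine's effect just as silencing it does.

Have her subtract unstimulated secretion, compare caffeine responses with and without each antagonist, and repeat on separate cultures. She should proceed with this design and attribute a reproducible decrease to the channel's involvement.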